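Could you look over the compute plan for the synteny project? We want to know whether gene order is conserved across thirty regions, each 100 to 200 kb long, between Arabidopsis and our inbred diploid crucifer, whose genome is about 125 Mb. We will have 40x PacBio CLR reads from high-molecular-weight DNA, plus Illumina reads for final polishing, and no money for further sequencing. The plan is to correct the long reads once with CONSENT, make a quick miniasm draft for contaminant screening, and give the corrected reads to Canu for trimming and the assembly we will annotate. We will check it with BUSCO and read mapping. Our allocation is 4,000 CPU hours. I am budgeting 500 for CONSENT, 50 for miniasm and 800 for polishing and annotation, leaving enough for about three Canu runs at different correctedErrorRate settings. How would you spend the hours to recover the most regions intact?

Your budget leaves 2,650 hours for assembly, and all three Canu runs would inherit the same corrected reads. That matters because a region stays intact only if reads bridging its repeats survive to the assembly step.

A raw read spanning a transposon can lose that value in two ways. During correction, alignments from other copies can pull its sequence toward a family consensus, erasing the differences that place it. Alternatively, a poorly supported stretch can remain noisy, and Canu's trimming, which now expects corrected sequence, may cut the read there. At 40x, some junctions will have only a few spanning reads. Raising correctedErrorRate can rescue moderately noisy overlaps, but it cannot restore sequence that was removed or overwritten. I don't know that CONSENT will do badly on your genome, but wherever it does, I would expect all three assemblies to break together.

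The other worries are smaller. Inbreeding should leave few alternative haplotypes to split contigs, and Illumina polishing should make the genes accurate enough to identify. Miniasm's rough consensus never enters the final assembly, and it can work from raw reads. BUSCO, however, will say little about your goal, since nearly every gene can be complete while the contigs break between them.

I am therefore fairly confident that varying how the raw reads are handled will recover at least as many regions as the parameter sweep, though many of the thirty will probably assemble under any method.

I would keep the CONSENT, miniasm and polishing budgets, and run Canu once on the CONSENT reads at its default setting, for about 880 hours. Put the remaining 1,770 or so toward one full Canu run from the raw reads, using its own correction. That cost is uncertain, so time the first batch of overlap jobs before committing the rest. Then take each region from whichever assembly holds it in one contig, accepting it only if raw long reads map continuously across its joins, particularly where gene order differs from Arabidopsis.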